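EdU is meant to tag freshly made DNA so that replication can be followed. I read that a dose harmless to ordinary yeast can badly impede replication in cells lacking the chromatin assembly factor CAF-1. Nobody knows why. What I take from this is that equal exposure needn't mean equal disturbance.

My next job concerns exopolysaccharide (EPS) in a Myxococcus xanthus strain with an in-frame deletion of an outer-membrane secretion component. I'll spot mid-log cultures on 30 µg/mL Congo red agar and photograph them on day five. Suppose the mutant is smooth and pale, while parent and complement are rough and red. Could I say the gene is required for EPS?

I too would be giving different genotypes one dose of a label, and the mutation might change how well it is tolerated. My dye stands where EdU does, and my secretion mutant where the sensitive yeast does, though I assume no common mechanism. A leaky strain could grow thinly, and I'd mistake missing cells for missing EPS.

So I couldn't say it yet. Customary Congo red concentrations can inhibit envelope mutants whose EPS is intact, and putting the gene back would repair either fault. I'll measure plating efficiency with and without dye, using tenfold dilutions in triplicate. I'll also stain independently with 50 µg/mL calcofluor white and 20 µg/mL trypan blue. Weak staining with comparable growth would support reduced EPS. Normal staining with poor survival on Congo red would go down as dye sensitivity with no detectable EPS defect.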